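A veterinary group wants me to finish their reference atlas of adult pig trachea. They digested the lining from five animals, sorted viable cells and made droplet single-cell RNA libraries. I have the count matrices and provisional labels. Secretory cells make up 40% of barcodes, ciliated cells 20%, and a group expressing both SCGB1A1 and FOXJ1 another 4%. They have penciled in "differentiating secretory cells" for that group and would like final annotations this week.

Secretory cells can become ciliated, so the label is believable. However, the two are also sealed together in the airway lining, and a surviving pair would carry both transcripts. In digested epithelia, attachment can lift doublet estimates to about three in ten barcodes despite sorting. The much lower figure calculated from loading ignores attachment, and a shortage of epithelial-fibroblast pairs would not clear this cluster.

I will work on one pig at a time before integrating anything. After clustering and scoring cell cycle, I will protect proliferating groups identified by genes such as MKI67.

What matters most is whether simply adding the parents together explains this group. I will compute average normalized expression for secretory cells and for ciliated cells, blend the two profiles equally, and correlate that synthetic doublet with the group's average. I will count 0.99 or more as a match, checking how well either parent does alone. Alongside that, I will look for three other signs: more UMIs and genes than either parent, no genes setting it apart from both, and a concentration of DoubletFinder calls. My starting settings are 20% expected doublets and pN = 0.25, with a separate pK sweep for every animal.

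If everything agrees, the group comes out and is recorded as putative doublets. If it has single-cell counts or its own program, perhaps centriole amplification genes, I keep it. A second pass on the merged, cleaned animals at 10% should expose less common pairs.

For scale, mixed fraction / (2 × secretory fraction × ciliated fraction) gives 0.04 / 0.16, an implied overall rate of 25%. Preferential pairing or a large mixed group inflates this approximation. An implausibly high value would send me to the digestion records, ambient RNA and the possibility of real cells among the pairs.

These working thresholds may not transfer perfectly to pig airway. I will compare other dissociation protocols and available tracing evidence, and request staining for both programs within single cell boundaries before the atlas lists an intermediate.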